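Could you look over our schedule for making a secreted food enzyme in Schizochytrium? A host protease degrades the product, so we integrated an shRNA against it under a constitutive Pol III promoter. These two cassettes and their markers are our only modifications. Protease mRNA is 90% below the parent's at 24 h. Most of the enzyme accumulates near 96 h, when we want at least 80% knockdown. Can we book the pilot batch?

Check a late sample before booking. However constant the promoter, shRNA repression tends to slip in ageing Schizochytrium cultures, perhaps for want of an RNA-dependent RNA polymerase (RdRP) to reinforce it. An added RdRP is worth approximately 20% at 96 h, so tentatively allow a 20-point loss. That leaves you near 70%, short of your requirement.

This allowance is only inferred, and your construct could fare better. Compare three independent transformants with the parent at 24, 60 and 96 h. If they finish below 80%, test the same hairpin with and without fission yeast RdRP.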